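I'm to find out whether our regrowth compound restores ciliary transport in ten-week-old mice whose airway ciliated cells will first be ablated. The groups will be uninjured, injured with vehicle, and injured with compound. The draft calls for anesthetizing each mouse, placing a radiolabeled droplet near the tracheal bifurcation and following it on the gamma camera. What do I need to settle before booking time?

I should deposit the tracer and image immediately after euthanasia, holding each body at 37°C, unless a pilot supports live imaging. Breathing mice without ciliated cells can clear at about half the normal rate, which I could mistake for regrowth. After death that clearance stops, while normal transport largely persists. Subtracting the vehicle rate would undercount ciliary transport, since breathing adds little once cilia work.

Labs disagree on this masking, so I'll first run normal and freshly ablated mice, breathing and euthanized. I'll keep the live protocol only if ablated mice barely clear alive.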